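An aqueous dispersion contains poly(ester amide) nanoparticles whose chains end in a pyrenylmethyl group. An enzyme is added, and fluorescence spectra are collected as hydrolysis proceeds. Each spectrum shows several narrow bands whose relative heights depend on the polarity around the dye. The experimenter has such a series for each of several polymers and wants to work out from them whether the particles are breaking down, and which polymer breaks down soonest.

The label is bonded to a backbone rich in polar groups, so it need not start in an oily environment. That undermines the usual prediction that I_III/I_I falls as pyrene escapes into water.

Let each population of labels have its own ratio, rᵢ, and contribute a fraction, wᵢ, of the first band's intensity. Because intensities add, the observed ratio is R = Σwᵢrᵢ.

Initially, only intact particles contribute, and R is about 0.61, close to free pyrene in water. Absorbed water or labels at the surface may also contribute to this low value. Hydrolysis shifts the weight towards products with a higher ratio, lifting R to about 0.67–0.69. If those products later change environment, perhaps by aggregating, R can partly fall back. One value then corresponds to two times, so R cannot be converted into percent degraded. The time of the maximum remains useful for comparison, which gives this procedure.

1. Use purified particles stabilized with poly(vinyl alcohol), starting at about 6.5 µg/mL. Take all readings at 37 °C.
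2. Excite at 339 nm and scan 350–450 nm, with excitation and emission bandwidths of 2.5 and 5 nm. Locate the maxima and calculate R = I(387 nm)/I(376 nm).
3. Record intact R(0). Establish the direction and range with a control hydrolysed in 2 mM NaOH for 24 hours at 37 °C.
4. Add proteinase K to 167 µg/mL, checking that neither enzyme nor base shifts R instantly. Read every few minutes, then regularly until R levels off.
5. Calculate ΔR = R(t) − R(0). A rise of 0.03–0.08, absent without enzyme, indicates degradation.
6. Rank the polymers by time to the peak.
7. Follow light scattering at fixed detector settings, expecting roughly a third of the count rate to remain at the peak. Confirm cleavage by mass spectrometry.

These values rest on few polymers, so let your own controls set the range.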